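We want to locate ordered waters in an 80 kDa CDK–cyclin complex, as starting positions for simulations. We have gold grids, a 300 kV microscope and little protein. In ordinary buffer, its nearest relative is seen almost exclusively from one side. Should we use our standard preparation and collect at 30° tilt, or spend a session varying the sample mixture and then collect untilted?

You are choosing between compensating for uneven sampling and changing it at its source. When particles share a pose, probably from sticking to the air–water interface, tipping the specimen recovers only part of the missing information and lengthens the path through the ice.

If yours lies like its relative, a single view at 30° covers just half of Fourier space. Weak water peaks would smear or vanish, leaving your simulations with misplaced solvent.

Take the second route. Small CDK–cyclin complexes with severe bias can reach about 2.3 Å using a lysine-rich peptide, although its advantage over tilting hasn't been established directly. Freeze 0.4 mg/mL protein with 200 µM of the known 21-residue additive, plus a control without. Refine at least 500 movies in 3D, and proceed only with broad coverage and unstreaked density. Before assigning waters, check whether unexplained peaks could be peptide, especially in the substrate groove.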